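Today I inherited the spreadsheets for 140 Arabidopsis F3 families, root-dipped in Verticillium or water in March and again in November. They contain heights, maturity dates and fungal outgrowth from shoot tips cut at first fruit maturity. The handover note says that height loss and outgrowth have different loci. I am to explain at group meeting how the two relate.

My first thought is to say that they don't. But different loci cannot guarantee that, because these families mature at different speeds and both traits might track maturity.

Which way would that push things? If slow families keep less height and also harbour less fungus, I have two negative correlations, whose product is positive. Moderate ones would give roughly 0.3, so the plants that look best would tend to be more colonised. I can't assume those signs for this cross, so I'll calculate them.

I need three columns. H is mean inoculated height over mean control height, and C is percentage outgrowth. D is days to maturity from the water controls, because infection hurries slow families most.

I'll set r(H,D) × r(C,D) beside the observed r(H,C). Subtracting that product from the observed value and dividing by √[(1 − r(H,D)²)(1 − r(C,D)²)] gives the partial correlation, which I'll bootstrap over families. A value near zero would fit a developmental explanation without proving it. March and November stay separate, since stunting ranks can reverse between seasons.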